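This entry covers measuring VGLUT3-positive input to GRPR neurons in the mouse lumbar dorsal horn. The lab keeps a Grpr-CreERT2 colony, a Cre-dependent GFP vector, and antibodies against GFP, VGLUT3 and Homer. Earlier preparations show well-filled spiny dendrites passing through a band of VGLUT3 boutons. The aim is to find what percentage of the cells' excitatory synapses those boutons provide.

The usual approach is to count Homer puncta, but it misses many synapses on GRPR cells. Their Homer staining is often weak even though surrounding synapses stain strongly and Homer1 mRNA is not lowered.

1. Combine AAV9-hSyn-flex-PSD95-tagRFP (about 5 × 10⁹ genome copies) with AAV8-CAG-flex-GFP (2.6 × 10⁸) in each 300 nl intraspinal injection. This marks synapses independently of Homer.
2. Give tamoxifen four to five days afterwards to activate Cre. Perfuse around day 18, allowing time for expression.
3. Stain GFP and VGLUT3 outside the red channel, which tagRFP occupies. Add Homer to some sections to estimate what it misses.
4. Use only dendrites with both labels, since some cells receive one vector.
5. Mark tagRFP puncta before viewing VGLUT3, so boutons cannot sway your choices. Sample the full dendritic depth, because the band alone overstates this input.
6. Divide VGLUT3-apposed puncta by all marked puncta, and multiply by 100.
7. Check that most spines are tagged and that spine density matches fill-only tissue, because the tag may miss or alter synapses.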